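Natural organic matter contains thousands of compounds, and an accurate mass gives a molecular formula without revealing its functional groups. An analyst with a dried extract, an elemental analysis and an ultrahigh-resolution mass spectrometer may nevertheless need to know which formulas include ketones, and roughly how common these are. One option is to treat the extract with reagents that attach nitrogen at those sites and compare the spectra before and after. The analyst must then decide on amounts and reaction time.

Run the reductive amination at several doses, and use the one at which nitrogen incorporation peaks. A large excess does not guarantee a plateau. Five times the best dose can halve the nitrogen-containing signal, mimicking a reagent shortage. The cause is unknown, and the evidence is limited to riverine material with both reagents varied together, so each new material needs checking.

1. Calculate millimoles of oxygen by multiplying sample milligrams by the oxygen mass fraction and dividing by 16.
2. Dissolve 2 mg portions in 1 mL of anhydrous methanol under argon. Omit molecular sieves, which reduce recovery.
3. Add 10 equivalents of ammonium acetate per oxygen and, 30 minutes later, 2 of sodium cyanoborohydride. In parallel, prepare 2/0.4 and 50/10 doses and replicate reagent-free controls.
4. Stir at room temperature for 48 hours.
5. Evaporate and redissolve at pH 2 in a fume hood, as hydrogen cyanide can evolve. Perform solid-phase extraction and record negative-mode spectra.
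6. Choose the dose giving the maximum in both extracted nitrogen and the nitrogen-containing share of intensity. Confirm that the great majority of new formulas contain nitrogen.
7. Search for gains of 1.0316 Da per ketone, or 2.0287 Da with nitrogen-15, for up to three ketones.
8. Accept products whose product-to-precursor intensity ratio exceeds the control ratio times a threshold. Begin near 1.5, and raise it until control-versus-control detections are below 1% of treated-versus-control detections.

When greater conversion is needed, extend the time at the chosen dose. A week can bring conversion from roughly a third to roughly a half, but carbon recovery falls and only modestly more ketone-bearing ions appear.

Report abundance as an approximate lower bound, since remaining precursor peaks mix unreacted ketones with ketone-free isomers. The result is specific to ketones only where aldehydes are scarce.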